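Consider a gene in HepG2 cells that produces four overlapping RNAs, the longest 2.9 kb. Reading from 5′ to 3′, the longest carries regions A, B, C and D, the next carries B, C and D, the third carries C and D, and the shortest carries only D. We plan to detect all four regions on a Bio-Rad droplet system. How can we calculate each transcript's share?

A droplet's pattern arises in three stages: RNA is copied, molecules are distributed, and regions are amplified. Let p be the probability that an ABCD molecule keeps and displays every region. A true count n then appears as pn, with losses turning up as partial patterns. Reading patterns directly as transcripts assumes p = 1. Yet hexamer priming separates regions, and four-region one-step reactions can miss them.

The priority is therefore one continuous cDNA per RNA. Take 500 ng of DNase-treated RNA with an integrity number above 9, and copy it with SuperScript IV from one gene-specific primer downstream of D. This preserves enough linkage to resolve one transcript family in liver cells, although its p is unknown, and a copy stopping early could pass for BCD or CD.

Next, dilute until under 20% of droplets carry any target. Each 20 µL receives 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix, 0.27 µL of 300 mM DTT and 1.8 µM primers, taken to mean per pair. Separate the two probes on each dye by using 250 and 500 nM.

Now remove chance sharing. Let N₀ count empty droplets, and N(S) count droplets with no signal outside a set of regions S, including empties. Poisson loading gives:

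ln[N(S)/N₀] = summed copies per droplet of all species contained within S.

Solve for single regions first, then subtract upward through larger sets. Divide each transcript's value by the total for the four transcripts.

This arithmetic cannot restore lost linkage, and laboratories differ in how much they retain. So run replicates of nearly intact synthetic ABCD with native spacing, well below 20% occupancy, plus a control lacking reverse transcriptase. A degraded standard can conceal losses because unprimed fragments are invisible. If the corrected intact share falls far short of electrophoresis, recheck the standard's ends, then revise priming or workflow and retest. If it matches, calculate the cellular shares.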